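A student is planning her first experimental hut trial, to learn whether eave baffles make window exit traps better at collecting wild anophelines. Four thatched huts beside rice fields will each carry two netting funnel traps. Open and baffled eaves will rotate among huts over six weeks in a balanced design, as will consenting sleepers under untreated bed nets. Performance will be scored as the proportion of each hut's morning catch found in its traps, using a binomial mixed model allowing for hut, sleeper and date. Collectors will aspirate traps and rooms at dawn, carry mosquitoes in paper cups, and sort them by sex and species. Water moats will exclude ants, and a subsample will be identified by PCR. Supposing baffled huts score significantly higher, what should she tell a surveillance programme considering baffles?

A surveillance programme wants traps that collect more anophelines per night, so let's see how closely her score tracks that. On top of the fraction we have mosquitoes in the traps. Underneath we have those plus the ones still in the room at dawn. Mosquitoes that never entered, or that left through the eaves, appear nowhere.

Baffles can change both missing groups. They are meant to block escape and redirect departing mosquitoes towards the windows, but narrowing the opening may also reduce entry, though results on this differ between research groups. Suppose, purely for illustration, that an open hut yields a hundred mosquitoes with forty in the traps, while a baffled hut yields fifty with thirty in the traps. The score rises from forty to sixty percent, yet the programme collects a quarter fewer mosquitoes. The distortion can also run the other way, because uncounted escapes from open eaves flatter the open hut's proportion. Either way, a significant result cannot tell us whether trap yield rose.

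The other risks look well covered. Huts nearer the rice and unusually attractive sleepers are handled by balanced rotation, and nightly swings in abundance by the date term. Untreated nets avoid insecticide driving mosquitoes into the traps, while moats stop ants from removing the catch. Sibling species may exit differently, but the PCR subsample should tell us which ones her result mainly describes. None of this calls for different fieldwork.

I would make one addition, using data she is already collecting. We compare the number of female anophelines in the traps per hut per night, using a count model with the same hut, sleeper and date terms, and show total hut catches alongside. If trap counts also rise, she can recommend baffles for similar huts and vectors. Otherwise, she should say only that baffles put a larger share of the recovered mosquitoes in the traps, with no demonstrated gain in yield. I'm confident the proportion alone risks misleading the programme, though whether these baffles actually reduce entry remains open.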